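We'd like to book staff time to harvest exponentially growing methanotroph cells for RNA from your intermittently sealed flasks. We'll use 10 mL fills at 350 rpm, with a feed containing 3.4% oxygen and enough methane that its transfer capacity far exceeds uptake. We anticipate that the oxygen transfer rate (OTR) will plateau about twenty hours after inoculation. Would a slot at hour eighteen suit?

Poorly soluble methane is the usual worry, but your spare transfer capacity covers it. The booking depends instead on whether growth stays free right up to a limit, when the limiting resource is held in short measure. Drawing on such a resource lowers the very concentration that delivers it, so the squeeze can start well ahead of the maximum.

Here, oxygen in the headspace declines within closures and across them, which is a likely, though unproven, contributor to early slowing. At hour eighteen you would risk labelling an oxygen-limited expression profile as exponential.

On this feed, the OTR takes hours to round into its plateau, so a two-hour margin borrowed from sharply cornered air curves is too small. The slowdown may come six to nine hours ahead, though that is only a rough guide. Book a pilot with the same inoculum and fill, and find where ln(OTR) departs from a straight line. Then reserve the harvest a couple of hours before that departure, and we will check that the live plot is still straight before sampling.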